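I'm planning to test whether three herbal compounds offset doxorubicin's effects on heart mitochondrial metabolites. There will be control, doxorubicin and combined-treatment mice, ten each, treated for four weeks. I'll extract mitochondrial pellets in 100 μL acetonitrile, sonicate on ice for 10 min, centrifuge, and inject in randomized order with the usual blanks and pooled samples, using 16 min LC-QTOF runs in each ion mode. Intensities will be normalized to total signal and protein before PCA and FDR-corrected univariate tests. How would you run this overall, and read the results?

I first wonder about instrument drift, since thirty samples at 16 minutes take eight hours per ion mode before blanks and pools. To mimic treatment, drift would have to track group, and randomization makes that unlikely. It doesn't cancel for each injection, but becomes scatter that the pooled samples let me measure and correct. I would not expect it to drive the result.

Next I ask what else differs between the pellets. Doxorubicin-damaged mitochondria may be recovered less efficiently or leak more during isolation. Protein normalization corrects for the amount recovered, but not for purity or leakage. Quick, cold isolation with groups interleaved should limit this, and citrate synthase activity per unit protein would reveal a difference large enough to matter.

I also want the denominators to behave. Total signal can move with a few abundant lipids or drug-derived ions, so I would exclude exogenous features. I would apply the two normalizations side by side, because dividing by protein after total-signal scaling corrects for amount twice, while the reverse order simply cancels the protein. Changes that survive both are unlikely to be artefacts of either.

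On that basis I would go ahead. I would measure protein in an aliquot before adding acetonitrile, add internal standards, condition the column and inject a pool every five to ten samples. After drift correction, I would drop blank-dominated features and those varying by more than roughly 30% in the pools, then use PCA to check pool clustering and run-order trends. I would define the injury signature from doxorubicin versus control and test combined treatment directly against doxorubicin, with FDR correction. A significant move toward control counts as an offset, whereas merely losing significance against control does not. After confirming key identities with standards, I would conclude that the treatment offsets those changes, without attributing this to any one compound if they were given together.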